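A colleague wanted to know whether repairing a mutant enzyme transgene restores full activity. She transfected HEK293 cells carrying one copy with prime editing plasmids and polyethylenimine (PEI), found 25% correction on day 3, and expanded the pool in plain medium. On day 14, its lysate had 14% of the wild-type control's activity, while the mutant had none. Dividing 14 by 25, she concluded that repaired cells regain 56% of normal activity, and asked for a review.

The denominator comes from the wrong day. In unselected PEI cultures, the corrected share can shrink substantially after 72 hours without the edit costing anything. The suspected reason is that the best-transfected cells suffer the most toxicity. After a lag of d doublings, their share p becomes p/[p + (1 − p)2^d]. A single doubling takes 25% to roughly 14%, so her result is also compatible with complete rescue.

That lag is only illustrative, and support for it is limited. She should genotype the day 14 harvest and divide by that figure. In a repeat, she should sample every three days until correction settles. To assess growth, she can sort single cells, identify repaired clones after recovery, and compete them 1:1 against unrepaired and parental cells for twelve days. Unchanging mixtures would point to delivery.

A milder reagent should improve her signal. An integrated, selectable editor is the fallback, with CAG replacing CMV, which can work badly after integration. If that edits poorly, she should confirm editor expression before suspecting her guide.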